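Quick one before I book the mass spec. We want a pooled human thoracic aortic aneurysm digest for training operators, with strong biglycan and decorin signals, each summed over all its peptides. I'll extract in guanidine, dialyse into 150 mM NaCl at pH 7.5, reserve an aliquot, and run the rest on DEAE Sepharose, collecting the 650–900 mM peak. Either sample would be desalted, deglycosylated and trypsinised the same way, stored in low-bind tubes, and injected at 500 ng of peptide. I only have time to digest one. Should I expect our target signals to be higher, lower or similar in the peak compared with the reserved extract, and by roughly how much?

With injections fixed at 500 ng, signal depends on each target's share of the digested protein, so total column recovery matters little. The reserved extract will contain plenty of smooth muscle, plasma and matrix proteins. Most will pass through DEAE or elute at lower salt, while sulphated chains retain biglycan and decorin. That favours substantial enrichment.

The assumption to challenge is that a proteoglycan peak is mainly these two proteoglycans. Aneurysmal media can accumulate aggrecan and versican, whose many chains favour late elution and whose large cores contribute considerable peptide. Biglycan and decorin carry only two chains and one, so some may elute before 650 mM, and forms lacking chains will be lost. Biglycan is also already abundant in crude aortic extract. Together, these effects could leave a clean proteoglycan peak with no gain in your targets.

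Reversing the advantage takes a lot, however. If the targets make up roughly 3–5% of soluble extract protein, other proteins would have to outweigh them about twenty to thirty times in the peak merely to cancel it. Much of the mass of aggrecan and versican is carbohydrate, which does not count towards your peptide load, and heterogeneous dermatan sulphate chains elute broadly. A target share of 15–30% seems more plausible. These are estimates, but they support severalfold enrichment while ruling against a hundredfold gain. Early elution is the main remaining risk.

Precipitation during dialysis precedes the split and affects both samples. Deglycosylation is shared, and summing all peptides softens the effect of a few poorly recovered linkage peptides.

Digest the peak. I expect both signals to be higher, roughly fivefold, with two- to tenfold plausible and decorin probably gaining less. I am moderately confident of the direction and less sure of the size. Because the targets risk eluting early, keep the lower-salt fractions frozen until the run is done.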